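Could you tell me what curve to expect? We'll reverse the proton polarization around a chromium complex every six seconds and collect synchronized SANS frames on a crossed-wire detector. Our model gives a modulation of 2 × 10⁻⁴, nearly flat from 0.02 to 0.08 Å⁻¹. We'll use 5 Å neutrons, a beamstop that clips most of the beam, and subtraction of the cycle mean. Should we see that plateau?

Not necessarily. You're looking for a minute periodic change with equipment that runs at the same period. Any periodic error in the equipment adds to it, and subtracting a mean leaves both intact.

Wire detectors can have a frame-locked ripple near 7 × 10⁻⁴ per pixel, probably a readout effect, with a phase that changes by row. Whatever beam escapes your stop hits too few pixels for those phases to cancel, and its ripple spreads along the wires. Your plateau could bend or even vanish at low Q, suggesting a larger structure that isn't there. The direction depends on your detector.

Cover the beam better, and don't normalize frames by what escapes, because its ripple imitates changing transmission. Count matched solvent to similar precision, with the same microwaves, trigger, frames, geometry and stop. Scale the runs alike, subtract their respective means, and take solvent from sample. Compare your model with that difference.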